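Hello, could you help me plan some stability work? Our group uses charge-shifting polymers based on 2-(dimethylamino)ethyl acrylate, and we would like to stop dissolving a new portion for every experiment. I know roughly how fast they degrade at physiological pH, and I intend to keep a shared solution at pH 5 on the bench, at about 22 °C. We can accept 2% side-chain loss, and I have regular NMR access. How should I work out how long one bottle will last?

Plan on about a day until you have measured it. Your allowance corresponds to B = −ln(0.98) = 0.020, and a rough initial rate at pH 5 is 0.016 per day. Do not extrapolate from physiological pH at tenfold per unit. This polymer's early hydrolysis slows only around sevenfold over that range, so you would underestimate the rate about fortyfold.

First, make the intended solution in sufficiently strong phosphate or citrate–phosphate buffer, and monitor its pH, as the polymer itself buffers.

Second, obtain the released fraction x by NMR straight away, and deduct that starting value of −ln(1 − x) from B. Take several more spectra that day, since the fast opening phase will consume most of your allowance. Continue daily for at least a week.

Third, fit −ln(1 − x) against time with an initial slope k1 and a subsequent slope k2, joined at t1. Take their upper confidence bounds. Your bottle lasts B/k1 if the budget runs out before t1, and t1 + (B − k1·t1)/k2 otherwise.

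Finally, verify that lifetime on another batch.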